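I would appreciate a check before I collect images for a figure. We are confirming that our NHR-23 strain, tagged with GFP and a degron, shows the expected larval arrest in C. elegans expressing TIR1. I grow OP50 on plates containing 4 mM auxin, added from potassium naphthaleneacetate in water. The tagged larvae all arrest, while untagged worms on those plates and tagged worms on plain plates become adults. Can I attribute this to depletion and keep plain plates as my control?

Yes, your interpretation and control are appropriate. High auxin doses raise a feeding concern when bacteria grow on IAA or free-acid NAA added from ethanol. Those plates can carry poorer lawns, and they need an ethanol control matched to the dose. Your stock is the potassium salt, K-NAA, in water, so there is no ethanol to match and you already have the form that supports better lawns.

A weak or missing phenotype would call for trying IAA alongside it, because the two can give different outcomes. You have the expected complete arrest, and it requires both the tag and auxin. Go ahead as follows.

1. Make the stock at 250 mM in water and refrigerate it at 4°C. Let the agar cool to about 50°C, then add 16 mL per liter for your present dose. Pour plain plates from the same batch. For future work, try 1 mM, or 4 mL per liter, which is often sufficient.

2. Seed every plate with the same volume of one OP50 culture, allow the same growth time, and look over the lawns as you normally would.

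3. Place synchronized tagged and untagged larvae on both plate types. Score all four groups together once the controls reach adulthood, and repeat with independent batches.

4. Photograph the GFP at 0, 30, 60 and 120 minutes, using constant exposure and untreated animals of the same stage. Stage matching matters because NHR-23 levels cycle during development.

5. Measure the expressing nuclei, subtract background and divide by the untreated mean. Avoid whole-worm outlines, where gut autofluorescence would make depletion look less complete.

6. Image untreated tagged animals with and without TIR1, so that you can report any loss that occurs before auxin is added.

Show the fluorescence loss beside the arrest, and state the salt, solvent and dose in the legend.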